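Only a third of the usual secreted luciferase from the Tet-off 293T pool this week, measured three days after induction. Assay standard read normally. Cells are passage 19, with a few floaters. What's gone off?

My first suspect is incomplete induction from leftover doxycycline or tetracycline in a new serum lot. Next comes fewer healthy cells after washing, given the floaters, then silencing or drift in the pool, which is usually more gradual. The normal standard largely clears the assay reagents.

Count viable cells first. If output per cell is normal, fix the seeding density and wash more gently. At about 1 ng/mL dox, try an unrinsed well too, since medium changes at induction and 24 hours may clear enough dox without lifting cells.

If output per cell is low, induce this pool beside an early-passage thaw, each in current and known good tetracycline-free serum. For this test, rinse gently twice, change the medium again the next day, and include plus-dox controls.

Recovery everywhere implicates washout, while recovery only in the good serum implicates the lot. If only the early cells perform, switch to those and test the old pool for mycoplasma.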